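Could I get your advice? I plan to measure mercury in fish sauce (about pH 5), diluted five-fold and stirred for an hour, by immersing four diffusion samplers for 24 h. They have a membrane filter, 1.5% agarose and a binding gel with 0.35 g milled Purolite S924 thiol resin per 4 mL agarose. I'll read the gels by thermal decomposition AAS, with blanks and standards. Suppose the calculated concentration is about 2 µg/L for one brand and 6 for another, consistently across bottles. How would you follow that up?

On its face, the second brand has about three times as much mercury as the first, and consistency across bottles makes that a property of the products. There should be plenty to measure. With standard samplers, each gel clears roughly 20 to 30 mL in a day, so if your figures refer to undiluted sauce, you'd collect roughly 10 and 30 ng. That is comfortable for thermal decomposition AAS and far below the resin's capacity. Thiol groups also bind mercury well at pH 5, even in salt.

What could undo it is that the samplers only collect mercury that diffuses through the gel and transfers to the resin. Fish sauce is full of amino acids and peptides that bind mercury and slow it down, so a diffusion coefficient from simple salt solution would make both figures low. Your blanks and standards wouldn't reveal that. To erase the difference, though, uptake would have to be three times as efficient in one sauce as in the other. Two similar sauces at the same dilution and pH should share much of the bias, although differences in protein content could shift the ratio.

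I'd follow up by spiking each brand, letting it equilibrate and measuring an effective diffusion coefficient, ideally for both methylmercury and inorganic mercury, since the resin collects both. I'd also measure total mercury in a few bottles by digestion and cold-vapour fluorescence or ICP-MS. That tells you what fraction of the native mercury the samplers see.

Neither level suggests a health concern. A tablespoon at 6 µg/L supplies about 0.09 µg, against a tolerable methylmercury intake of roughly 90 µg a week for an adult.

I'd expect the ranking to hold, with both brands low in mercury. Report 2 and 6 µg/L as sampler-labile concentrations until the comparison lets you convert them to totals.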